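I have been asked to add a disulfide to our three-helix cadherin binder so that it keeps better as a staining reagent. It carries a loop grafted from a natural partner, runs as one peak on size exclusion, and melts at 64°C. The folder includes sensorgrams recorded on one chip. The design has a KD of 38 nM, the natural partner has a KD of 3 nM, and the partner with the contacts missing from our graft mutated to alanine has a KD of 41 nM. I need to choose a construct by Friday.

Before choosing, I should ask whether this crosslink could also make a large difference to binding. That can happen when a folded bundle holds its motif in the wrong geometry most of the time. Apparent KD is roughly intrinsic KD divided by the binding-competent fraction, so if that fraction is small, even tying the far ends of the helices can improve affinity more than tenfold. Neither the melt nor the single peak would warn me. The sign would be binding much weaker than the grafted contacts should allow.

The fair benchmark is the natural partner stripped of the contacts we omitted. It binds at 41 nM, and our design binds at 38 nM. The graft already delivers what its contacts should, so there is no shortfall to justify an affinity search across crosslink locations.

I will treat this as ordinary stabilization. I will take the best interhelical pair with Cβ atoms 3.5–4.5 Å apart and χ3 near ±90°, sparing the contacts and the residues that shape the loop. Then I will confirm that the product is an oxidized monomer, run the routine binding check beside the parent, and test its shelf life.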